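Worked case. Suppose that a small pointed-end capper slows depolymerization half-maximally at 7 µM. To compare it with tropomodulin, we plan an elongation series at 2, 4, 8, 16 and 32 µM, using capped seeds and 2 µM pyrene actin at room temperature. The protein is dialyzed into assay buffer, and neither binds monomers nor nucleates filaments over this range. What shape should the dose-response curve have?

With so much protein present, one first thinks of monomer sequestration, but the lack of monomer binding rules it out.

Notice instead where the doses came from. They surround a midpoint obtained with the reaction going the opposite way. Such a number tells us how much inhibitor one particular task requires. If another task requires far less, a series built around that number begins after the response has finished changing.

If this capper resists addition and loss equally, as tropomodulin does, the rates will fall through a midpoint near 7 µM. But certain small cappers with micromolar depolymerization midpoints inhibit growth at tens of nanomolar. In that event all five doses will give nearly the same reduced rate. An experimenter who discarded this flat series and kept 7 µM as the affinity would rank the protein far below tropomodulin, when against growth it is at least as potent.

Either shape is possible, because the discrepancy has no established mechanism and is documented for only one family in vitro. The design must allow for addition being blocked at a 100- to 250-fold lower concentration than loss. Replace the series with threefold steps from 2 nM to about 40 µM, plus a candidate-free control. Fit the normalized initial slopes, and titrate tropomodulin on the same seeds. If only the elongation midpoint is low, describe the protein as a potent blocker of pointed-end growth that protects weakly against subunit loss.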